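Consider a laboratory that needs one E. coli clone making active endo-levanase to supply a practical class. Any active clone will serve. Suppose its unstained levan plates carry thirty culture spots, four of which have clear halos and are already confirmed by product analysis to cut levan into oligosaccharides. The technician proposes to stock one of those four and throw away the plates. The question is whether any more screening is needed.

Zones on levan agar arise when enzyme from a spot reaches the surrounding polymer and acts on it. They are not always transparent. On levan of about 5 MDa, BL21(DE3) cells making BT1760 without its signal peptide can produce a broad turbid halo containing oligosaccharides. When the aim is to recover every active clone, or to count them, selecting only clear halos can therefore give the wrong answer.

Here the aim is to obtain a single working clone, and four are already confirmed. Some of the other twenty-six might be active, but finding them would not change what the class receives. Selection by clearing is sufficient, and the remaining work is routine.

1. Choose one of the four confirmed clones and match its label to its product record.
2. Streak it on LB agar with the appropriate antibiotic to obtain separate colonies.
3. Grow one colony overnight in selective broth.
4. Mix a portion with sterile glycerol to a final concentration of 15%, label it, and store it at −80°C.
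5. File the plate photograph and the product analysis with the stock record. On a thin-layer chromatogram, the relevant evidence is an oligosaccharide ladder found in the halo but absent from distant agar and the empty-vector control.
6. Record the levan, medium, inducer and incubation conditions so that the class can use the same ones.

The record should describe the other spots as not pursued, since their activity has not been established either way. It need not claim that the chosen clone is the most active. That would call for measurements of initial reducing-sugar release, and the class has no need of such a ranking.

Sampling further halos would use time and solvent without affecting the outcome. The technician should stock one confirmed clone and end the screen.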